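Skimming a survey of microbes filtered from seawater, I'd take a low count of tiny species to mean that they are scarce. Yet many small cells pass straight through a standard sterilising filter, so their share of the catch understates their share of the sea.

I could misread antibody-purified HIV envelope protein just as easily. Its sugar sites look fuller than those of all the secreted protein, perhaps because sugar-poor molecules misfold and evade capture. Both times I'd be crediting the source with a preference that belongs to the collector.

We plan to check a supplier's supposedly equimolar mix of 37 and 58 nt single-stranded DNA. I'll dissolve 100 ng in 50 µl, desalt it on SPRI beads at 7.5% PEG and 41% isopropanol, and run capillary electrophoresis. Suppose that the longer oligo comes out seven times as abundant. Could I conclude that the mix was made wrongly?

There's a collector between the supplier's tube and my detector too. The beads are my filter or antibody, and the 37-mer is what gets away. At 41%, known recoveries are about 11% for that length and 80% for a 58-mer. A perfect mix would emerge near 1:7, so I'd have no grounds to complain.

A 37-mer needs about 48% isopropanol for half recovery, and at least 51% for a useful cleanup. I'll add 163 µl of bead suspension (20% PEG, 2.5 M NaCl) and 222 µl of isopropanol, which gives 51% and should return about four fifths of it. I'll also process an equimolar mix of my own, made from separately quantified oligos, and judge the supplier's ratio against that.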